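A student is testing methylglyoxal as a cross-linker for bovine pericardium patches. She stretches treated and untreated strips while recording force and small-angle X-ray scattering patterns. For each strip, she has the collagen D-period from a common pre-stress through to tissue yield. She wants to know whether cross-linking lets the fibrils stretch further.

**What would most people calculate first, and why might it mislead?**

They would calculate (D − D₀)/D₀ from each strip's starting period, D₀. However, strong methylglyoxal treatment can shorten tendon D₀ by 1–2 nm, rivalling a native fibril's entire extension to yield. A fibril that starts shorter then scores more strain without finishing any longer.

**What should she do?**

She should first compare D₀ between groups, because tendon values may not transfer to pericardium. If the shift is negligible beside control extension, ordinary strain will do. Otherwise, she should plot fibril stress against absolute D, compare D at consistently defined yield, and take stiffness as the steepest smoothed slope, in MPa/nm. Percentage strain becomes a supporting figure.

**Suppose treated fibrils started 1 nm shorter and extended 1 nm more. What would follow?**

With Δ meaning treated minus control, Δextension = ΔD_yield − ΔD₀, so ΔD_yield would be zero. The extra travel would merely recover the shortening. Claiming a longer period requires a confidence interval for ΔD_yield that lies above zero.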